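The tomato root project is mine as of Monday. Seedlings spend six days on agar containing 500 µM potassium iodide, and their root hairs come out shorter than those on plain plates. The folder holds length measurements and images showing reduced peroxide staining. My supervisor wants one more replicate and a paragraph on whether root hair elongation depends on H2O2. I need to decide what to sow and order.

The existing images tell me about peroxide, but I cannot assume superoxide stayed put just because it lies upstream. Mature Arabidopsis petals stain more brightly for superoxide after repeated iodide. Yet in Arabidopsis roots that overproduce reactive oxygen species, iodide can weaken superoxide staining. With reports pointing both ways, I have to find out what tomato does at our dose and duration.

So I will order dihydroethidium (DHE) alongside CM-H2DCFDA and sow enough to divide each treatment between them. I will include n-propyl gallate as a control that should lower DHE, checking first what dose the roots tolerate.

The petal conditions give me a starting point: 30 minutes in 40 µM DHE or 10 µM CM-H2DCFDA, with three washes after the latter. I will image matching root zones, try the DHE gain on iodide roots first, and fix it only once no group saturates. Each dye gets its own background-corrected ratio of treated to control.

Should DHE move either way, my paragraph will give both changes and say that short hairs cannot be pinned on H2O2 loss alone.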